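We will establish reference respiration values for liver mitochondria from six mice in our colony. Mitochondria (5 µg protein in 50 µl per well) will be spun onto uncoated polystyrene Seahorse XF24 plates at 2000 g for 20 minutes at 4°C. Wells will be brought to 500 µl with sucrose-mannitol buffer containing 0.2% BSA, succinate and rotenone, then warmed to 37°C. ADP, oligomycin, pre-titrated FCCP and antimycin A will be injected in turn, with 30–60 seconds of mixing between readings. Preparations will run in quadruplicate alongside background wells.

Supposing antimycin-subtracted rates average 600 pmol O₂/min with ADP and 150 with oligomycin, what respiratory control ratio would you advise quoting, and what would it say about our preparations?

The sensor reports oxygen loss from a small chamber at the bottom of the well, so it counts only mitochondria that remain there. Antimycin subtraction removes consumption outside the respiratory chain, but it would not correct for material dislodged by mixing. Could loss from uncoated plastic masquerade as an oligomycin response? Fully uncoupled mitochondria would give a ratio near 1, and three quarters would have to disappear between readings to produce your result. Even turning a true 3 into 4 requires losing a quarter. A thin layer spun down at 2000 g normally holds well through gentle mixing, so this is unlikely. Your FCCP injection also checks it, because a rebound to around the ADP rate requires the mitochondria still to be present.

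Oxygen depletion could instead hide part of the ADP response. The roughly 7 µl chamber holds about 1.4 nmol of oxygen, with some replenishment from its surroundings, so 600 pmol/min calls for short measurements. However, 5 µg is a suitable load for liver mitochondria on succinate, and this rate is within the XF24's working range. I would suspect clipping only if the raw oxygen traces approached zero and flattened.

I would quote a respiratory control ratio of 4.0, specified as state 3/state 4o with succinate and rotenone at 37°C, in 0.2% BSA and after antimycin subtraction. Calculate it for each mouse and report the mean and spread of the six, alongside the absolute rates of 120 and 30 nmol O₂/min/mg. This indicates well-coupled preparations with largely intact inner membranes and working ATP synthesis. Succinate normally gives lower ratios than complex I substrates, partly because fewer protons are pumped per oxygen, so 4 is a healthy reference value.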